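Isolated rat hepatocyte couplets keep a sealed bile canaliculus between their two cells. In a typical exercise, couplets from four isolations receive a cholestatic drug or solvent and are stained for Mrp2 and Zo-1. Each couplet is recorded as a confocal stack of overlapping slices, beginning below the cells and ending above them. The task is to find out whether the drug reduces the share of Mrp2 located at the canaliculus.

Most people would first outline the canaliculus and divide the signal inside it by the total. Before doing so, consider what the images have sampled.

That fraction can mislead when it comes from a single thin optical section. Such a slice may cross transporter-rich microvilli or empty lumen, so a dark center is ambiguous. In that case, it is better to omit the center and divide the signal at the tight-junction peaks by that in nearby cytoplasm.

Here, however, each stack spans the whole couplet without gaps. Microvilli missed by one slice appear in another, and empty lumen takes nothing away from a sum. The ordinary fraction therefore answers the question.

1. Confirm that all stacks share the same acquisition settings, have no saturated pixels, and show little fading with depth.
2. Subtract background, estimated from couplets stained without the primary antibody.
3. With treatment labels hidden, outline the canaliculus through the stack, including its lining membrane. Use Zo-1 and the visible cell contours as guides, and apply one rule throughout. Avoid setting the boundary by Mrp2 brightness, which the drug may change.
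4. Outline the entire couplet in the same slices.
5. Sum the Mrp2 intensity within each volume. Use sums because a swollen lumen would lower the mean even if no transporter had moved.
6. Divide the canalicular sum by the whole-couplet sum.
7. Average the fractions for each condition within each isolation, and compare drug with solvent using the isolations as paired replicates.

A lower fraction indicates that a smaller share of Mrp2 lies at the canaliculus. Vesicles immediately beneath the membrane cannot be resolved from it, so very short movements may go undetected.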